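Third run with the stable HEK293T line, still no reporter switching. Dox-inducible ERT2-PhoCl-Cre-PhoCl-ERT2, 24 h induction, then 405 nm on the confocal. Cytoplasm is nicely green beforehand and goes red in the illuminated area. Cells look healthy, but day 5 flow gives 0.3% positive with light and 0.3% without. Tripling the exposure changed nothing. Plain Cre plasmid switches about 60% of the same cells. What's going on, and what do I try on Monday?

My bet is the construct. Cre flanked by PhoCl and ERT2 can photoconvert yet fail to recombine in stable, inducible cells. The reason is unsettled, but both PhoCl units must come apart: if each does so 30% of the time, only 9% of Cre is freed. Also check whether your Cre lacks its first 16 residues.

On Monday, start cloning Cre-PhoCl-ERT2-ERT2, with full-length Cre and about seven glycine-serine residues between the ERT2s, so one cleavage removes both anchors. Expect some leak, and limit it with a 24 h pulse of 2 to 10 nM dox. Wash out and promptly give three 30 s exposures at 0.5 mW/mm², four hours apart. Compare with dox alone on day 5.

Meanwhile, test your current line alongside a dark control:

1. Rule out lighting too few cells, since a 20x field covers about 0.2% of a well in a 24-well plate. Tile a 384-well glass-bottom well or use a 405 nm LED, with spaced exposures. Also image a marked, illuminated field at 48 to 72 h. Switching in either means the construct may be usable.
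2. Give unlit cells 1 µM 4-hydroxytamoxifen overnight and score the reporter, since nuclear entry doesn't prove activity. If this fails, sequence the construct, as plain Cre has already validated the reporter.
3. Follow the red signal, which should fade within minutes. Persistent red suggests poor release, but a smaller nuclear Cre band on a blot is a better test.

Keep 488 nm imaging minimal, because bleached PhoCl won't convert. Your fallback is PhoCl2c, which dissociates more completely.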